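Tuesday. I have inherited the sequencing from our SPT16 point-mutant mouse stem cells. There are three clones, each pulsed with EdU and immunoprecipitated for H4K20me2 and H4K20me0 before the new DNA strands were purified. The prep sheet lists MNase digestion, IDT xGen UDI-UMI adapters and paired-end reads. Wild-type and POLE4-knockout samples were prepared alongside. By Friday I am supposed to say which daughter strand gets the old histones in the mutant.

The adapter entry on that sheet decides my answer. By habit I would assign fragments by read 1 and take forward minus reverse over the total. But SCAR-seq with xGen UDI-UMI adapters reportedly sequences the complement of the new strand, which puts nascent forward fragments in my reverse file. I would get a convincing curve of the correct height and name the wrong strand.

So I will use (R − F)/(R + F), after reading our scripts to be sure nobody has built in a swap already. Leading bias will then appear below zero on the left of initiation zones and above zero on the right.

How will I know it is right? Agreement among the clones won't tell me, and neither will H4K20me0 opposing H4K20me2, since both survive flipping everything. The POLE4 knockout will, because its H4K20me2 should lean moderately towards the lagging strand. I know of only a methods note supporting the inversion, so that control gets the last word. I'll plot it before opening the SPT16 files.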